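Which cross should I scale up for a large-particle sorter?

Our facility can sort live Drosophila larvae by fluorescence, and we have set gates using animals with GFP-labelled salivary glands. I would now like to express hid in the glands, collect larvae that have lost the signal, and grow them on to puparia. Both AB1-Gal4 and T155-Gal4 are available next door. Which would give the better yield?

Expect no survivors from either, or from C147 or 34B. Despite their catalogue descriptions, they probably drive hid in indispensable tissues too.

Use hsp70-Gal4 derived from GawB and skip the heat shock. It is already active in larval glands, so hid destroys them, and the animals can pupariate on fresh yeast paste kept wet. Culture at 25°C and keep the sorter fluid below 30°C, since overheating can activate Gal4 body-wide.

Yield has not been quantified. Before scaling up, count puparia and confirm missing glands by microscopy against GFP-only larvae.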